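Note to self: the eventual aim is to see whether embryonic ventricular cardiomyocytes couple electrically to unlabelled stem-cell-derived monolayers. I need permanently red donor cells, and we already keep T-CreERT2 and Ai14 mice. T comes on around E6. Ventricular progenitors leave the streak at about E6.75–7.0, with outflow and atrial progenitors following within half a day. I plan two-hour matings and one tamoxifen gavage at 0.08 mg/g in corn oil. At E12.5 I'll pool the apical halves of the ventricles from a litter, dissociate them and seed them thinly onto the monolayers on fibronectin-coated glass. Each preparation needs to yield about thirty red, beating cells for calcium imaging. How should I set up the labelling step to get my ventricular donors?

A red cell in this cross is one whose ancestor expressed T while enough active tamoxifen was present. The colour therefore reports passage through the streak during a time window, and it says nothing directly about chamber or cell type.

Tamoxifen needs roughly six to twelve hours to drive substantial recombination and remains active for a day or more. One gavage cannot cleanly separate ventricular progenitors from the atrial and outflow progenitors just behind them. That does not matter here, because taking the apical halves at E12.5 supplies the chamber identity, and the other labelled regions are discarded. Dosing very early to gain selectivity would only risk losing yield.

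Endocardial, epicardial and blood cells in the apex may also be red. They do not contract, however, and the donors must be both red and beating. A beating monolayer could tug a passive cell, but thin seeding should let me distinguish that movement from a cell shortening by itself. Tamoxifen-independent recombination in Ai14 is harmless too, since a red ventricular myocyte is a valid donor however it became red.

Mosaic labelling will leave some donor myocytes dark and liable to be mistaken for monolayer cells, although thin seeding makes it unlikely that one sits beside a chosen red cell. Yield looks comfortable. Several apices should provide tens of thousands of cells, so even modest labelling and survival should leave well over thirty. The dose is moderate, and although an occasional pregnancy may be lost, collection at E12.5 avoids problems with delivery.

I will cross T-CreERT2 males to homozygous Ai14 females, count from the midpoint of the two-hour mating, and give the single 0.08 mg/g gavage at about E6.25, so that activity is high across E6.75 to E7.0. My one check will be to view the hearts under a fluorescence dissecting scope and pool only those with red apices, which also removes Cre-negative littermates. I am fairly confident that this will supply enough donors, though the exact labelled fraction remains unknown until the first litter.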